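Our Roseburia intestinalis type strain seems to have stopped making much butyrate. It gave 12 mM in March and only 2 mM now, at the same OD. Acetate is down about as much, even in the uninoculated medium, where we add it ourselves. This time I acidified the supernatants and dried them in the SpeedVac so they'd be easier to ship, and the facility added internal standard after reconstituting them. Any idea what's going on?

You almost certainly lost the acids in the SpeedVac. Acidification converts acetate and butyrate to their volatile forms, and the matching acetate loss from uninoculated medium shows that your strain is probably fine. Internal standard added afterwards can't correct for this, so don't use or rescale these numbers.

Resubmit undried supernatant, or regrow if none remains. Filter it, freeze it in screw-cap tubes and ship it on dry ice, leaving acidification to the facility. Have the internal standard, such as 2-ethylbutyrate, added before any processing. If you must dry samples, first bring them to about pH 9 with NaOH to keep the acids as nonvolatile salts.

To confirm the cause, spike medium with 10 mM butyrate and submit half frozen and half acidified and dried.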